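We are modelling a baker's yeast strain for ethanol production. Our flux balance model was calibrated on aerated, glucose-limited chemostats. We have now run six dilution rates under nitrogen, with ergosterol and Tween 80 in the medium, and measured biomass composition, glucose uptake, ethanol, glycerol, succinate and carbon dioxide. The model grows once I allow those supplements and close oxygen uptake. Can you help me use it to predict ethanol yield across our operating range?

Start by refitting ATP maintenance from the nitrogen runs. Your current values are a residual from an aerobic energy budget, so they carry any error in assumed respiratory efficiency. If they are too high, the model will send too much sugar to ethanol and too little to cells.

The difference can be large. In E. coli, total maintenance is around 70 mmol ATP/gDW/h during fast aerobic growth, but around 20 and almost flat across growth rates anaerobically. Evidence varies among labs, and yeast needs its own numbers.

At each dilution rate, keep oxygen closed, enter your biomass composition, and fix growth and succinate secretion. Remove the old maintenance charges and find the total ATP drain, J, that makes minimum glucose uptake equal the observed value. Then fit J = NGAM + GAM × μ, where μ is growth rate, estimating both terms freely. NGAM becomes the maintenance reaction's lower bound. GAM replaces the growth-associated hydrolysis term in the biomass reaction, including its water, ADP, phosphate and protons.

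Before trusting the yields, check predictions against your withheld ethanol, glycerol and carbon dioxide rates.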